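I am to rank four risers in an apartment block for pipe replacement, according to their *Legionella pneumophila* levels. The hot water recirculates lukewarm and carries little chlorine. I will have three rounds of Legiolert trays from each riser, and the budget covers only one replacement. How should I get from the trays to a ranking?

I should confirm positive wells from all four risers by *L. pneumophila* qPCR before ranking anything. Sorting by most probable number could send the money to whichever riser gives the most false color. False positives can repeatedly saturate one location while another reads truly. That pattern is known from just one port on a copper-silver-treated PVC loop, but this building is similar enough to check.

So I need the trays held back from disposal. From each first-round tray, and any later one that is saturated, unexpected or decides the ranking, I will pick five to ten positive wells at random. An aliquot spiked with *L. pneumophila* goes alongside. If that fails to amplify, I will dilute or purify and rerun.

Could I scale each count by the fraction that confirms? No, this check yields no corrected concentration. Nor would failed wells make a riser clean.

I will use tray counts for risers that consistently confirm. If a riser's wells fail despite a working spike, I will keep checking its trays and plate water from all four before recommending a replacement.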